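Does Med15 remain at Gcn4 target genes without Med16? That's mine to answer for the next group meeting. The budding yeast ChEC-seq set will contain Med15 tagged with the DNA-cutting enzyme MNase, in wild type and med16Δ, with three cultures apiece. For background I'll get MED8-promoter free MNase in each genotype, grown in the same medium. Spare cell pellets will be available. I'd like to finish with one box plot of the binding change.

My reflex is to plot fusion over matched control, but losing Med16 pushes up MED8-driven free-MNase signal in budding yeast. Any part of that increase that Med15-MNase doesn't share would appear in my plot as lost binding.

Two things therefore come before the plot. I'll put all libraries in counts per million and see whether the controls differ between genotypes by more than between cultures. I have to look in my actual upstream windows, since every scaled library has the same total. I'll also use the pellets for a Med15-MNase western, because some fusions change abundance in this mutant.

If both look unchanged, I can make the ordinary plot. If the protein level is different, I can't cleanly read cutting as binding. My first move then would be to try rapid Med16 depletion and verify that it leaves the fusion level and control alone.

If the control is the only thing that moves, I need a second panel. I'll average concordant replicates, then total the 500 bp upstream of each transcription start (U) and the 500 bp centered on each transcription end (T). I'll compute log2(U/T) separately for fusion and free enzyme. With the Gcn4 target list fixed beforehand, I'll compare genotypes by Wilcoxon rank-sum test.

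For gene ends to count as background, Med15 has to stay off them and the deletion can't selectively affect their accessibility. I need to see low, similar free-enzyme ratios in the two genotypes, and wild-type Med15 clearly higher. If thin T counts make replicates jump around, I'll try a count threshold. If some T windows run into a neighbor's bound promoter, I'll try a rerun without them.

U/T is usable for gene sets, but I have no grounds to call it the better measure, and it can overlook losses that tracks show. I'll present both panels beside the tracks and claim only the changes they share. If they conflict, or U/T fails its conditions, I'll schedule chromatin immunoprecipitation at those same promoters.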